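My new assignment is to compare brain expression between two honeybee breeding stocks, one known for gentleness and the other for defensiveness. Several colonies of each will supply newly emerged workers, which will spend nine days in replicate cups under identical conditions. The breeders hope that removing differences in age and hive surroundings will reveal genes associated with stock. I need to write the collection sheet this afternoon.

Each expression profile will come from a bee maturing at her own pace. By day 8, some will be forager-like and others nurse-like, despite never seeing daylight. My stock averages will therefore reflect whichever mixture I catch. State can mark around ten times more brain genes than microbiota status, though I don't know how it compares with stock.

The sheet needs columns for body mass, gut mass, blind hypopharyngeal gland grade and cuticular hydrocarbon class, all completed before I choose brains. I'll collect a random surplus and analyze ten-minute hexane extracts of gutted abdomens by GC–MS. Then I'll cluster relative peak areas using Euclidean distances and Ward linkage. Nurses and pollen foragers from both stocks will anchor the labels, with low weights and reduced glands supporting the forager-like calls.

One stock might really mature sooner. If a binomial model with cups nested in colonies as random effects says so, matching would remove a real difference, and I'll sequence randomly. Otherwise, I'll match states. Because the advantage is only inferred, I'll report expression fits with and without state either way.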